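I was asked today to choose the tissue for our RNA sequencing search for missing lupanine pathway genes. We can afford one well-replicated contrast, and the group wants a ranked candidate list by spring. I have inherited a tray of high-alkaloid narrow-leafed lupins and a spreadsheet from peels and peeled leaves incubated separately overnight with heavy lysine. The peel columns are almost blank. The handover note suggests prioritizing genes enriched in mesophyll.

My whole ranking depends on knowing the producing tissue, and those blanks cannot tell me. Lupin epidermis kept in medium loses nearly its entire alkaloid pool in hours. If I trust the sheet, I may discard exactly the genes we want.

I'll first compare its unlabeled lupanine values with fresh peels. A collapse would disqualify the incubation. Testing leftover medium might not help, since the loss could reflect metabolism or cell death as well as export.

Then I need tissue that stays attached while it works. I'll supply 5 mM heavy lysine through the petioles of whole leaves, alongside unlabeled controls. At 0, 6, 10, 18 and 24 hours, I'll peel three or more and freeze the fractions at once. I'm looking for an early lead in both normalized labeled lupanine and labeled / (labeled + unlabeled), without a matching excess of labeled lysine.

Fast import could still fool me, so I'll check lysine decarboxylase and copper amine oxidase expression in fresh fractions. Only then will I book the sequencing.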